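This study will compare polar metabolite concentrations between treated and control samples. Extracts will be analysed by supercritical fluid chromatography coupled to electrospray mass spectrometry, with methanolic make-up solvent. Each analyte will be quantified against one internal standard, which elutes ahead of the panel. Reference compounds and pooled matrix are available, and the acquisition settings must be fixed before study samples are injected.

The first analyte will determine the starting composition. We will scout to 50% modifier, find its elution percentage after correcting for gradient delay, and start a few points lower, for example at 10% if it requires 14%.

We will not lower the start merely to retain the standard. CO2-rich eluent can make the spray pulse despite make-up flow, and an erratic standard area would degrade every reported concentration. Reproducible retention will not count as evidence of reproducible areas.

Because this adjustment has only preliminary support, spiked matrix will be injected six times at the proposed start and six times at 2%. We will tabulate relative standard deviations for raw standard areas, raw analyte areas and ratios. Variation confined to early peaks will be treated as possible pulsing.

Acceptance requires resolved early analytes and a standard clear of the solvent front. A standard that lies in the front or worsens precision will be replaced by one eluting within the panel, isotope-labelled if it occurs in the samples. Analytes that need low modifier to separate will keep a lower start.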